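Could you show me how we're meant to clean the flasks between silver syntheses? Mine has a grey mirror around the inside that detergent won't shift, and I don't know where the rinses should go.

The mirror is metallic silver, and nitric acid will dissolve it. Check your lab's procedure and have someone supervise the first time.

1. Pour leftover colloid and the first water rinse into the silver waste. Rinse away all detergent and solvent, because nitric acid can react violently with organics, especially ethanol and acetone.
2. Work in a fume hood with goggles, a lab coat and gloves rated for nitric acid, as the reaction releases toxic fumes.
3. Add 10 to 20 mL of roughly 30% nitric acid, always diluting acid into water. Swirl it over the mirror and leave it unstoppered for 10 to 30 minutes, with the stir bar inside.
4. Collect the acid and first two rinses in a dedicated, labelled container for nitric acid and silver waste, with a vented cap. Keep solvents and ammonia out, and put none of it down the sink.
5. Rinse at least five more times with ultrapure water, since residual acid upsets the next synthesis, then dry and cover with foil.

If a film survives, repeat with a longer soak. Aqua regia is the last resort, but it needs specific training, must be made fresh and must never be sealed. Cleaning straight after each synthesis usually makes it unnecessary, and your safety officer can arrange the waste collection.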